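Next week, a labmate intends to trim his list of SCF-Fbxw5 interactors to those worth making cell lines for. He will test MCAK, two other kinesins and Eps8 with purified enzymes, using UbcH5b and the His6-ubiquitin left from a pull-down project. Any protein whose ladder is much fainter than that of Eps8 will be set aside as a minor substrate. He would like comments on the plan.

The change that matters most is to use untagged ubiquitin. One of his own candidates shows why: SCF-Fbxw5 acts weakly on MCAK with His6-ubiquitin and much faster with the untagged form. His cutoff could remove a protein that deserves a cell line. The same has not been established for the other kinesins, but faint ladders from them would be equally hard to interpret.

A strong Eps8 lane would not clear the reagent. Eps8 shows no visible impairment after 90 minutes with UbcH5b, which could mean either that it escapes the effect or that a long reaction conceals a generally sluggish stock.

I would have him start every protein from the MCAK conditions. He should mix 75 µM untagged ubiquitin, 170 nM E1, 1 µM UbcH5b, 0.15 µM neddylated ligase and 0.2 µM substrate, then incubate with ATP at 30°C for 45 minutes, withdrawing earlier samples too. Each protein needs a ligase-free control and a blot against the protein itself. Cdc34 is a much more efficient E2 on MCAK and can be used at 0.25 µM with 0.05 µM ligase for 15 minutes, but the tagged ubiquitin causes trouble there as well.

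Should he want to use up the leftover stock, he must first run it beside an equal concentration of untagged ubiquitin on each weak protein and a strong one. The E2 and sampling times must match, the samples must precede each plateau, and the ligase-free controls stay in. Slowing of only some proteins means repeating the comparison with untagged. Slowing across the board means switching or validating a fresh stock. No slowing means the stock is fine for those reactions and any weakness has another source.

I would approve the plan once untagged ubiquitin is on the reagent list.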